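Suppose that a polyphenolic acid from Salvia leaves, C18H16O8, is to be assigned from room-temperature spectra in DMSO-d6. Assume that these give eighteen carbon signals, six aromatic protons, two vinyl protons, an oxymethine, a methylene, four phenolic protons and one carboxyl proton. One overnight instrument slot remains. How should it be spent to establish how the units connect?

The connections will rest on ring patterns inferred from visible signals, which is risky whenever some lines might be too broad to see. In certain salvianolic-type acids, aromatic and oxymethine protons fade in this solvent, probably through intermediate-rate exchange, and rings look too substituted. A short count then calls for a little D2O and, if necessary, warm correlation spectra.

That error requires an atom left unaccounted for. Here the carbon-bound protons total 6 + 2 + 1 + 2 = 11, and five exchangeable protons bring the sum to sixteen. All eighteen carbons are present too, so nothing is hidden. Assign the rings as observed, and spend the night on ordinary room-temperature HSQC and HMBC to join the units.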